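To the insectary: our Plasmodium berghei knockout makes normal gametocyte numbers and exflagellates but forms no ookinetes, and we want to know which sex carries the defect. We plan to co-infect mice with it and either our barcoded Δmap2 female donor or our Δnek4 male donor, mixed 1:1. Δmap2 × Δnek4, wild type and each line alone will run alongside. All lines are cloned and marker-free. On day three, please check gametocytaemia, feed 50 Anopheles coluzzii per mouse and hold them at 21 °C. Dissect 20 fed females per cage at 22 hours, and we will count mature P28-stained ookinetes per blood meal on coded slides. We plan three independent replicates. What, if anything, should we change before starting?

The knockout exflagellates, but that does not show that its male gametes can fertilise, so either sex could be at fault. The donors are assigned correctly. The Δmap2 line cannot release male gametes and supplies good females, while Δnek4 supplies good males and has females that cannot produce ookinetes. Rescue by Δmap2 alone would therefore indicate a female defect, and rescue by Δnek4 alone a male defect.

Each donor also brings its defective sex into the meal. The Δnek4 females can take up male gametes and then arrest, and the knockout may waste gametes on itself. That should lower yields without creating false rescue, and the cross between donors provides a benchmark with similar losses. The barcode should be inert, and no drug selection is planned that could suppress one partner.

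The P28 antibody also labels activated females, zygotes and retorts, so fluorescence alone would mislead. However, only mature forms are being counted, on coded slides, and the single-line feeds will expose any leakiness or mistaken scoring.

Holding at 21 °C suits P. berghei, and A. coluzzii supports its ookinete development. By 22 hours some ookinetes will be leaving the meal, but plenty should remain, and the positive controls share that loss. Mosquito complement acts mainly after midgut crossing, so it should matter little here. Meal size adds scatter, which twenty females per cage should absorb for such a large expected contrast, with the three independent infections serving as the replicates.

The mouse is also a growth competition between the two lines. A slower partner could become scarce while total gametocytaemia looks normal. Three days allows only limited drift, though, and nothing described suggests a large growth defect. A moderate imbalance would change the count without erasing rescue, and feeding this early also limits the loss of infectivity that accompanies heavy infections.

I would start as planned, with no changes. I am confident that the design will identify a defect confined to one sex. If neither donor rescues, I would read that as involvement of both sexes only where Δmap2 × Δnek4 produced ookinetes in the same replicate.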